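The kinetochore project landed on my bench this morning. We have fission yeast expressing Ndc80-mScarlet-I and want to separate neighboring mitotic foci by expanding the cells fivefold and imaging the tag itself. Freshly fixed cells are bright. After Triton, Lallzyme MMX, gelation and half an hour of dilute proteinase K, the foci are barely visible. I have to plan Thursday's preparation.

I should remove the early Triton step, add 0.05% fresh glutathione at gelation, and leave Lallzyme uninhibited. Unpermeabilized cells lose little fluorescence during wall removal, and glutathione mops up damaging radicals.

PMSF would look like further insurance, yet my proteinase K dose, 3 U/ml by assay, is marginal. Lallzyme's stray protease apparently makes up the difference, so blocking it could leave cells warped or at half the intended width or less. That explanation remains unproven. On Thursday I'll check that cells and nuclei both reach five times their starting width.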